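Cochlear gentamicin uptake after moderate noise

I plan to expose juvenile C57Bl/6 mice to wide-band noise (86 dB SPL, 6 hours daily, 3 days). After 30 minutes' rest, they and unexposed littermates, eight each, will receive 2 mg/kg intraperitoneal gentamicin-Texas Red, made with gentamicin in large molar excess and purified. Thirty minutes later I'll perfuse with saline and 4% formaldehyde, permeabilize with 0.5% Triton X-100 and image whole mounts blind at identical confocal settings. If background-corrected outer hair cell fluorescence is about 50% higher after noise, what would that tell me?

The obvious reading is that prior moderate noise increases the amount of circulating gentamicin that reaches and enters outer hair cells. Littermate controls, a common dose and blind imaging at fixed settings make that a fair comparison, provided the difference holds with each mouse counted as one observation.

What could undo it is that you are following a tagged drug. Texas Red more than doubles gentamicin's mass and makes it more hydrophobic, so absolute uptake rates will differ. Both groups receive the same conjugate, however, so a general effect of the tag cannot create a difference between them. Noise would have to open a route that admits the conjugate but not gentamicin itself.

That is unlikely here. Excess gentamicin favors a single dye per molecule, leaving a polycation, and purification removes free dye. The conjugate uses the same main route as the native drug, crossing the stria vascularis into endolymph and entering through mechanotransduction channels. If noise increased traffic along that route or loosened the barrier, the smaller, untagged drug should also get through more readily. Exposure at 86 dB is also unlikely to rupture hair cells and let dye in indiscriminately.

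The straightforward reading holds. Outer hair cells accumulated about 50% more tracer in 30 minutes, which is good evidence that prior moderate noise enhances their uptake of systemic gentamicin, though the exact percentage for native drug may differ.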